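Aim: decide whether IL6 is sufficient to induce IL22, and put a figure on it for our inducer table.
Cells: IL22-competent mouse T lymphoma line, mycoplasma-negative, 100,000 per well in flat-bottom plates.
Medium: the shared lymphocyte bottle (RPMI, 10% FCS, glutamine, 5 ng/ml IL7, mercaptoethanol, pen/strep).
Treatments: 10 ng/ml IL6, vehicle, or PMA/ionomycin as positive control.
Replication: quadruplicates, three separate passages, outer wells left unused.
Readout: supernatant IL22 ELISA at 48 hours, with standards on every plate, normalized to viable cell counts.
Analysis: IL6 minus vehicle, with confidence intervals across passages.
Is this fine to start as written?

The word to hold this design against is "sufficient," because it means IL6 does the job without another added cytokine. Your shared bottle is standing in for plain medium, but it contains 5 ng/ml IL7, a biologically active dose. The comparison you would actually run is IL6 plus IL7 against IL7 alone.

Would subtracting the vehicle take care of that? It removes whatever IL22 the cells make in response to IL7 by itself, but anything that requires both cytokines gets credited to IL6. Such cooperation is plausible, since IL6 signals mainly through STAT3, while IL7 supplies STAT5 and PI3K signals that can support T cell cytokine production. Your line may not respond to IL7, but nothing here establishes that, and a T lymphoma could well carry the receptor. A blank vehicle well and a strong IL6 well would look the same either way. Normalizing to viable cells handles differences in growth, but cannot separate the two cytokines' effects on output per cell.

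The serum is also undefined, though it is an ordinary culture background that readers of your table will assume, whereas they would not assume IL7. Variation between passages is covered by using three and calculating your intervals across them. Leaving the outer wells unused limits position effects, standards on every plate handle ELISA drift, and PMA/ionomycin will show whether the cells could make IL22 if IL6 does nothing. None of that needs changing.

The remaining question is whether the cells can do without IL7. Most established lymphoma lines can, and it may be in the bottle only for someone else's primary cells. Your planned viable counts will tell you, so a separate pilot is unnecessary.

Before starting, make up the same medium without IL7, passage the cells in it, and use it for all three treatments. If they stay healthy, enter that IL6 minus vehicle figure in the table. If they do not, restore IL7 and label the result as induction by IL6 in the presence of IL7, leaving sufficiency unclaimed.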